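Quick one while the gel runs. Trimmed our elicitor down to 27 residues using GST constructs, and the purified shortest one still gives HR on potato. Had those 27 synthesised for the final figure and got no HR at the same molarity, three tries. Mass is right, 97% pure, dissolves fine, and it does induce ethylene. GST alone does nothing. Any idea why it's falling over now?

My best bet is that GST was helping the peptide. It can shield a short sequence from apoplastic proteases and slow its clearance, and it dimerises, presenting two copies together. The ethylene suggests your free peptide is still recognised, but HR generally needs a stronger or longer signal, so equal molarity needn't mean an equal effective dose.

The next possibility is that the two versions aren't quite the same. The fusion may supply linker residues that complete the site or steady its shape, and the synthetic peptide has a new charged end where GST used to be. If there are cysteines, their oxidation state could differ too. Less likely, something from E. coli is cooperating with the peptide, which GST alone wouldn't reveal.

I'd infiltrate the peptide at 1, 10 and 50 times your current concentration, up to about 100 µM, with another patch given repeat doses at 6 and 24 hours. Include an unrelated peptide at the top dose and check the pH, since residual TFA can injure leaves. Check net peptide content too, because 97% pure powder can still be a quarter salt and water.

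If your construct has a protease site, put cleaved fusion, uncleaved fusion, protease alone and synthetic peptide mixed with your GST prep on the same leaves. Losing HR on cleavage means attachment to GST matters. Keeping it after complete cleavage points to leftover linker residues or peptide chemistry, so order the exact cleavage product. If simply mixing with the GST prep restores HR, suspect a bacterial helper and clean up the fusion by gel filtration.

Should higher doses fail, try an acetylated, amidated version, or add back five to ten native residues on each side. You can also put the 27 residues on a monomeric carrier such as MBP, to test whether dimerisation matters. Even without HR from the free peptide, your figure can show that this region is sufficient for ethylene induction and causes HR as a fusion.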